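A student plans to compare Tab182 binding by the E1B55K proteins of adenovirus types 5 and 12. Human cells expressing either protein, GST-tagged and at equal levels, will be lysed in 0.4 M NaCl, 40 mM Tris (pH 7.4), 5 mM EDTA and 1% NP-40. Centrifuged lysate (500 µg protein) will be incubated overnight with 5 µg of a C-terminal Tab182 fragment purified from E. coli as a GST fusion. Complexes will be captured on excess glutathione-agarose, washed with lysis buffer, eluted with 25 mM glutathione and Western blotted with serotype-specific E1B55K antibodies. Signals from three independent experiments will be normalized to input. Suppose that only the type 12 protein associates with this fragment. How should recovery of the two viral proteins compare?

A GST pull-down was designed for a tagged bait and a prey that has no affinity of its own for glutathione. That is what lets you read prey in the eluate as evidence of binding to the bait. Here both E1B55K proteins also carry GST, so each can bind the beads directly, whether or not it ever touches Tab182.

For the comparison to survive, that direct capture would have to be small next to capture through the bait. It is likely to be the dominant route. GST binds glutathione-agarose well in 0.4 M NaCl, EDTA and 1% NP-40, and the beads are in excess, so the 5 µg of bait won't compete it away. Both viral fusions will stay on through the washes and come off with 25 mM glutathione. Serotype-specific antibodies will identify them correctly, and normalizing to input will allow for differences in antibody sensitivity, but neither reveals how they reached the beads.

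You might also worry about E1B55K sticking nonspecifically to GST or agarose. The salt and detergent should keep that modest, and it would be minor beside affinity capture through the protein's own tag. A GST-only or beads-only control would expose the main problem by also recovering both proteins, but it wouldn't rescue the experiment.

Expect both type 5 and type 12 E1B55K to be recovered strongly, at broadly similar fractions of input, even though only type 12 binds the fragment. That could wrongly suggest that both bind Tab182, and any small difference would be uninterpretable. Have the student use untagged, HA-tagged or FLAG-tagged E1B55K with the GST-Tab182 fragment, alongside a GST-only control. Alternatively, keep the viral constructs and use a GST-free bait, such as an MBP fusion captured on amylose, with an MBP-only control. Either version should recover type 12 and leave type 5 near background.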